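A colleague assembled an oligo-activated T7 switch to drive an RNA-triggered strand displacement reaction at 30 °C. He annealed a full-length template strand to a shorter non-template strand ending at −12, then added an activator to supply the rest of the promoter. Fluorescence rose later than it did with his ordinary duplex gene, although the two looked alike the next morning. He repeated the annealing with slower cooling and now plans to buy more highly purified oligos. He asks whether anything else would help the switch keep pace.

The order should wait, because the layout itself is the likeliest cause. His activated promoter has a non-template nick at −12. Even when properly assembled, that arrangement can be expected to take about twice as long to drive a response. The delay is therefore not in itself evidence of poor annealing, and purer copies of the same strands would retain the nick. The matching morning signals are also uninformative about speed, since both reactions may have exhausted the reporter.

Keeping the template whole was understandable, as the polymerase reads that strand. At this position, however, it is the template nick that performs close to an intact promoter. Weaker polymerase binding might account for the difference, but that explanation is unproven.

The most useful change is to move the break. He should make the non-template strand one piece, spanning an upstream docking arm, the full promoter and the transcribed region. The template strand should cover the transcribed region and extend through −12, where its 3′ end sits. A new activator should pair firmly with the arm and contribute the remaining template-strand promoter bases. He should add at least one activator per gene.

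To verify the change, he should run the old switch, the new switch, the intact duplex and each switch without activator. All must encode the same RNA and share an enzyme batch. He should test DNA concentrations up to about 100 nM and polymerase at 1–4 U/µL, extracting onset delay and half-response time from each curve. Extra enzyme may speed everything up, but he should expect the old layout to remain behind.

Support for the twofold estimate is narrow and indirect, and a template nick may still have some cost, so his own intact control is the benchmark. If the redesigned switch also trails far behind it, checking assembly on a native gel and examining oligo quality would be sensible next steps.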